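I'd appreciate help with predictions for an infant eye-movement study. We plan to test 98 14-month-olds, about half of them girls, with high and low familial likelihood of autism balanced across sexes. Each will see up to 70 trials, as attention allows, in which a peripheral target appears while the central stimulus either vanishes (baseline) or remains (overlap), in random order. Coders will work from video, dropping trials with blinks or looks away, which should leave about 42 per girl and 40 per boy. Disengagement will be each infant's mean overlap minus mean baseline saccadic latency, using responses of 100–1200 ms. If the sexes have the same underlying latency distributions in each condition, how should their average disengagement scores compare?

Let's start with one infant. We take a mean overlap latency and subtract a mean baseline latency, each based on roughly 20 trials. Could the girls' two extra trials shift that score? A sample mean has the same expected value however many trials go into it, even when latencies are skewed. Having 40 trials instead of 42 just makes each boy's standard error about 2.5% larger.

Next we look at what gets discarded. The 1200 ms limit will remove more slow overlap responses than baseline responses, so it can shrink the disengagement score. But identical distributions lose identical tails, so the shrinkage is the same for both sexes. Blinks and looks away would matter only if they removed systematically different latencies in boys and girls. Nothing here suggests that, the retained counts are very close, and random ordering spreads fatigue across both conditions.

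So we should predict the same average disengagement score for girls and boys, most likely positive in both because the remaining central stimulus slows orienting. The observed means will differ a little by chance, with no expected direction.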